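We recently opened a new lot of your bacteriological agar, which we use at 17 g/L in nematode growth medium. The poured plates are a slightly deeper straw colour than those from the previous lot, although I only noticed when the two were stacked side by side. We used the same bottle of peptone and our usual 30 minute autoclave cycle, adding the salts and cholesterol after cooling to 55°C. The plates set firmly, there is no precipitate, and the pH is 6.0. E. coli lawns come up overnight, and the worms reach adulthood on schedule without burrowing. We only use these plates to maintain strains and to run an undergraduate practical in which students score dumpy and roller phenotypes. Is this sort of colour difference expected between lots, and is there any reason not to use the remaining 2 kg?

Yes, a slight colour difference between lots is normal, and nothing you describe is a reason not to use the remaining 2 kg.

Agar is extracted from seaweed, so its shade varies a little with the harvest and processing. A difference that only shows with plates side by side is consistent with that. Your plates also pass the checks that matter for NGM: a firm gel, no precipitate, the correct pH, good lawns and normal worm development. Dumpy and roller phenotypes are genetically determined and will be just as easy to score, so carry on at 17 g/L with your usual autoclave cycle. No further testing is needed for these uses.

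Since 2 kg will make nearly 120 litres of medium, two habits are worthwhile:

- Keep the container tightly closed at room temperature, away from autoclave steam, because the powder absorbs moisture. Decanting a working amount saves opening it repeatedly.
- Record the lot number, opening date and slightly deeper shade, so that whoever pours plates for the practical knows it is expected.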